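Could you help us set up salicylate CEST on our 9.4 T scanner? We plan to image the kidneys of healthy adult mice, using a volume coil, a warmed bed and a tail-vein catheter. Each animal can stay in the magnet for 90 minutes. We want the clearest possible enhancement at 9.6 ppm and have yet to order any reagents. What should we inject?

You have specified the molecule to be detected, but the molecule in the syringe can be a different one. Whenever an agent must travel to its target, signal depends on how much arrives. A precursor that the body converts quickly loses little time, and may distribute more favorably than its own product.

For salicylate, that precursor is aspirin, which esterases deacetylate within minutes. It lacks the phenolic proton until then, so choosing by phantom signal would eliminate it and might cost you much of your attainable contrast.

At 11.7 T, intravenous aspirin DL-lysine gives about three times the mouse kidney contrast of equimolar sodium salicylate, and its signal climbs faster. Better delivery is the probable reason, although the evidence is limited. Your magnet won't change distribution, so I suspect that the ranking will hold, but the absolute contrast needs measuring.

Order both for a pilot. Prepare each at 300 mM, making the aspirin DL-lysine fresh at about 98 mg/mL in sterile water. A 100 µL bolus is roughly 240 mg/kg of aspirin, so confirm tolerability first. After a B0 map and baselines, inject and scan for 60–70 minutes, then choose the agent with the higher peak, which should come at 30–40 minutes.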